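How far does "specific" travel? I've been reading that a vector with the supposedly neuronal synapsin promoter can also label most inner hair cells in newborn gerbil ears, possibly because the local dose is high. Thin sections catch so few hair cells that this is easily missed.

Likewise QUMA-1, a dye for four-stranded RNA in human cells, draws much of its signal from DNA in fixed malaria parasites, so total brightness overstates the RNA. Both labels pick up something extra in an unfamiliar setting.

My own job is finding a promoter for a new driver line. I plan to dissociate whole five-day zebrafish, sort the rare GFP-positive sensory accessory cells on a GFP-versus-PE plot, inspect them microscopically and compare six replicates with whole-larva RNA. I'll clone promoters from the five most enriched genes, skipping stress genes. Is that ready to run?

Fluorescence is my promoter or dye, trusted across every organ, and whatever shares it will be called an accessory cell. Digestive cells could be my hair cells, through autofluorescence or weak reporter activity. I might build a pancreas driver.

So, not yet. Abundant, exclusive transcripts such as pancreatic enzymes can outrank both true markers and stress genes, despite gating, microscopy and replication. I'll pilot the sort with qPCR for elastase, trypsin and chymotrypsinogen, and remove the viscera if they're enriched. Then I'll search as deep as the known markers lie, and clone only after in situ hybridization in intact larvae.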